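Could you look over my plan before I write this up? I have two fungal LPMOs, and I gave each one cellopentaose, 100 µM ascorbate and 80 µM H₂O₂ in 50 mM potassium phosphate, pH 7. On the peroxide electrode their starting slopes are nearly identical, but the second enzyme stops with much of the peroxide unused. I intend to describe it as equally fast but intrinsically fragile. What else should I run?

Calling it intrinsically fragile could blame the protein for something your buffer does. Phosphate hastens inactivation in some LPMOs and can slow their copper reduction about tenfold. Matching slopes would hide both, since damage accumulates over time and each reduction pays for roughly twenty cleavages. Sharing a buffer does not make the comparison fair, because enzymes differ in sensitivity.

First, add fresh enzyme to a stalled reaction. If peroxide consumption resumes, the original enzyme was inactivated.

Next comes the deciding experiment. Record full curves for both proteins in MOPS, Bis-Tris and phosphate, with pH and temperature matched. Tabulate initial rate and total turnover separately. If the second enzyme keeps going in the organic buffers, describe its fragility as buffer dependent.

Then examine reduction, ideally by anaerobic stopped-flow fluorescence. Otherwise, vary ascorbate over 25–800 µM and lower cellopentaose in a separate series. A widening buffer difference at low concentrations suggests limiting re-reduction. Treat high-ascorbate yields cautiously, because released copper can make extra peroxide.

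The evidence behind this is narrow, so let your own curves settle it.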